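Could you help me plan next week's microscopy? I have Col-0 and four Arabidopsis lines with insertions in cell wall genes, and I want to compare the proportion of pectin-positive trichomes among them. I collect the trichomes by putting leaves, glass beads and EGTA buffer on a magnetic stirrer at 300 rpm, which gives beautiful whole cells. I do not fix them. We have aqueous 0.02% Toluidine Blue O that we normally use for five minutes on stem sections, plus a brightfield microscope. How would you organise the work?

The main change I would make is to **stain for about an hour**. After five minutes, most stirred trichomes are still transparent or faint even when they contain pectin. Vortexed ones colour quickly, probably because they are injured, whereas yours are likely to be more intact and less permeable. Your stem timing could make all five lines look pectin-poor, or rank them by fragility.

First, fix the stirring speed and duration for every line, and rinse all the preparations alike.

Second, spend an afternoon on timing. Take Col-0 and two contrasting mutants, and inspect them after 5, 30, 60 and 120 minutes in dye. Pick a single time at which the stained fraction has stopped rising in all three. The evidence for an hour is qualitative, so treat it as a starting point. Vortex some extra Col-0 leaves to provide a positive control for your dye.

Third, for each sample, add 20 µL of your 0.02% solution to 20 µL of suspension, making 0.01%. Close the tube and keep it dark at room temperature for 60 minutes, or for the time your pilot supports. Stagger the tubes so that each gets the same incubation.

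Fourth, mount in aqueous liquid and classify whole trichomes as pink-purple, blue-green, mixed or faint/unstained. Express each class as a fraction of everything you examined. Do not leave out clear cells or judge only the broken bases, since you could end up measuring damage. Uniform or speckled pink-purple indicates acidic pectin. Disregard attached clumps, which are probably leaf debris.

Finally, if a line stays pale, give it longer before you suspect the mutation or pectin extraction by EGTA. Sucrose gradient purification will not speed up staining. Confirm an apparent pectin loss with Ruthenium Red, which shows no visible dependence on how the trichomes were released.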